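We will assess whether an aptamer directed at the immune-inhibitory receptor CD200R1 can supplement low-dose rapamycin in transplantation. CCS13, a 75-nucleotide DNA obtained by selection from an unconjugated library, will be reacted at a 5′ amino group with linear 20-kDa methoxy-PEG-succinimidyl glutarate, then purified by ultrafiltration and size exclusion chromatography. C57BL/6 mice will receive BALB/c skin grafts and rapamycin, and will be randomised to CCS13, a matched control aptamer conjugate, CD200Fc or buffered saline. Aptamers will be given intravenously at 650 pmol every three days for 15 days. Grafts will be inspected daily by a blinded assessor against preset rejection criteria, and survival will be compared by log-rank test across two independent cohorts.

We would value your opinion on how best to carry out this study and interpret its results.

I first wonder whether PEG could spoil an aptamer selected without it. A single terminal chain usually leaves a 75-nucleotide fold functional, so I would simply confirm binding and suppression in a mixed lymphocyte culture using the purified conjugate.

Next I consider persistence. The glutarate linker contains an ester that mouse plasma esterases can cleave, and the DNA faces nucleases. However, 650 pmol gives roughly 0.5 µM initially in plasma, leaving room for several half-lives if affinity is nanomolar, and an agonist need not occupy its receptor continuously. A plasma time course would help explain a negative result, but instability would not create a specific benefit.

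Could DNA or PEG itself alter rejection? The matched conjugate largely covers that, provided its CpG content and endotoxin level are comparable.

I would proceed as designed, with identical rapamycin dosing throughout, CCS13 versus control conjugate as the primary comparison, and the log-rank test stratified by cohort. If the conjugate is active, I expect delayed rejection, with CD200Fc confirming that the model responds. Longer survival than both negative controls would support a sequence-specific benefit on top of rapamycin. It would not establish tolerance or synergy, and proving CD200R1 dependence would require receptor-deficient recipients or blockade.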